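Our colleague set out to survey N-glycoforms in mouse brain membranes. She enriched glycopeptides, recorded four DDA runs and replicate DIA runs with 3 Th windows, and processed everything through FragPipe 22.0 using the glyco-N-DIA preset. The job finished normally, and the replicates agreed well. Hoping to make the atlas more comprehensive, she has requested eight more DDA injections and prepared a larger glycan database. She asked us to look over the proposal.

The injections should wait. This preset can identify a glycan and then leave it out of the library for want of a UniMod identifier. Neither proposed addition removes that barrier, and replicates will agree because they share the same omissions. In plasma, the cost can be almost half of identifications. The evidence is narrow, so she should measure it for brain.

She can do so by counting unique peptide-glycan pairs in the library, dividing by those accepted in the search, and repeating for each composition. Absent compositions should be checked against the exporter's UniMod table.

Her atlas is better served by searching the existing DIA directly in Byonic, with mass and charge determined from MS1. Suitable settings are two precursors per scan, tolerances of 10 ppm for precursors and 20 ppm for fragments, and 1% FDR per run, followed by a requirement for repeat detection. DIA-Umpire may offer only a quarter as many matches. She should verify Y ions and monoisotopic peaks for notable glycoforms, as Byonic's error control applies to peptides, and describe any library-based quantities as incomplete.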